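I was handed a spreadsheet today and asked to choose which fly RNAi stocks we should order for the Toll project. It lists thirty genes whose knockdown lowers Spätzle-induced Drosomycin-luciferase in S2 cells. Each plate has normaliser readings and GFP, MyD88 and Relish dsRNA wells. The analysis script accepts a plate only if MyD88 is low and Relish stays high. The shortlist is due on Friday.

My shortlist depends on that acceptance rule, and it could discard good plates. In this assay, losing either Relish or Dorsal can remove most induction even though upstream Imd components are dispensable. A low Relish well therefore cannot tell me that a plate was contaminated or that its hits belong to Imd.

I will drop the Relish criterion and recover any plates it excluded. Specificity needs testing higher in the pathway, so I will rerun the candidates beside MyD88, which should block induction, and Imd and Kenny, which should spare it. Since not every lab sees the same dependence, I will include Relish and Dorsal to check our cells.

An inactive dsRNA would also spare induction. I therefore need the Imd and Kenny preparations to suppress Attacin A after four hours with heat-killed E. coli. If they lower the Spätzle response too, I will look for stray Imd stimulation.

Then I can rank genes by 100 × R(knockdown) / R(induced GFP), where R is reporter divided by normaliser, with uninduced wells marking complete loss. In flies, we should measure several targets with and without infection, remembering that adults rely mainly on Dif.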